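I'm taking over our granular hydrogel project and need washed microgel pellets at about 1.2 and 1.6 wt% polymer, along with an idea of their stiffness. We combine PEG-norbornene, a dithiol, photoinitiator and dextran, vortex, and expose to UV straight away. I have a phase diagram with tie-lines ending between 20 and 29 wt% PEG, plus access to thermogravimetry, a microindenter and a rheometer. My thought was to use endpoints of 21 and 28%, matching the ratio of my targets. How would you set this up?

Build the design around the overall PEG concentration, P. Endpoints tell you what droplets contain at equilibrium, but hard mixing apparently evens out the phases in part, and your gel sets before they recover. Pellet content therefore varies roughly linearly with P. Your two endpoints could give matching pellets, or even the reverse of the order you want.

1. Make calibration batches at 2.2, 3.0, 4.1 and 5.3 wt% PEG. Keep at least a twofold span, because the response is shallow.

2. Use the diagram to set dextran so that each batch lies safely in the two-phase region and is mostly dextran-rich phase. They may all sit on one tie-line.

3. Vortex and cure tubes individually, with a short, timed transfer. A wait beyond about half an hour can raise polymer content substantially, and an hour may leave little to collect.

4. Wash, swell in water and centrifuge identically. Calculate w as the mass lost at about 350–425 °C divided by wet mass. This understates the content inside a particle because the pellet also holds interstitial water.

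5. Fit w = a + bP. With w in percent, your recipes are P = (1.2 − a)/b and P = (1.6 − a)/b, provided both fall within the calibration. Make them and measure them.

6. Repeat the 4.1% batch on a distant tie-line. Similar pellets support the design, while pellets that follow the endpoints suggest conditions closer to equilibrium.

7. Calculate the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (1.0/1.1). Pt and Pb are PEG concentrations in the PEG-rich and dextran-rich phases, and the last factor is their approximate density ratio.

8. Regress modulus on P and VR, including batches that differ only in dextran. Expect it to rise with P and fall with VR. Check predictions on withheld formulations and confirm with annealed scaffold rheology, as indentation scatters widely.

This rests on limited work with one polymer pair. Recalibrate beyond 2.2–5.3% PEG or about 22–39% dextran, and do not assume it applies to slow gelation.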